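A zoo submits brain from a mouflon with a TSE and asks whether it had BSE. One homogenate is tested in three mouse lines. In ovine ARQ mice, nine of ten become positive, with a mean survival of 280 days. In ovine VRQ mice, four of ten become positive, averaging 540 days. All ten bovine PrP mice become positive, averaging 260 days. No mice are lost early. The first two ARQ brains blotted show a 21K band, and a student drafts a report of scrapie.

**1. Do those two blots justify the report?**

No. Even authentic BSE gives 21K in some recipients. Uniform 19K in another ARQ line would not predict this line's behaviour, and scrapie can itself yield 19K.

**2. Which calculation is more informative?**

Multiply each line's positive fraction by its survival score. Mean survival of positives under 200 days scores 1.00. Successive 100-day brackets score 0.83, 0.67, 0.50 and 0.33, and 600 days onward scores 0.17. ARQ gives 0.9 × 0.83 = 0.75, VRQ gives 0.4 × 0.33 = 0.13, and bovine gives 0.83. VRQ ranks below both others, which is BSE-like.

**3. What is needed before reporting?**

Type every positive brain, tallying 19K, 21K and mixed patterns. Look for predominantly diglycosylated PrPSc in the bovine PrP mice. Agreement supports a BSE-like call, while conflict makes it inconclusive. Exclusion would require both the ranking and the blots to indicate scrapie. Because the criterion comes from a single goat BSE isolate, verify it with BSE and scrapie references in each line and state that the mouflon call is an extrapolation.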